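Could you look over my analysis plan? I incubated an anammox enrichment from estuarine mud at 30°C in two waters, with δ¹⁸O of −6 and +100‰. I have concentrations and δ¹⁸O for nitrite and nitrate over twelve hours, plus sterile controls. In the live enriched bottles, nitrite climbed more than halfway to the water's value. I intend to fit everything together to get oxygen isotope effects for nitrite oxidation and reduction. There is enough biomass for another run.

Use that biomass before combining anything. Your nitrite is exchanging oxygen rapidly with water. Label can magnify any exchange the model misses, and the fitted isotope effects absorb the error. A joint fit to your two extremes would blend that bias into the answer, however good the curves looked.

Run unlabelled, +25, +55 and +110‰ water in triplicate, spreading each biomass batch across all four. The middle levels separate a trend from scatter.

In your mass balances, write exchange as k(δwater + εeq − δnitrite). Fix εeq near 12‰, and let k be your sterile rate plus a fitted biological rate.

Fit each bottle alone and plot every parameter against water δ¹⁸O. Include the combined nitrate term, E = ⅔εoxidation + ⅓εwater, where εwater describes water oxygen incorporation. Even a tightly constrained E can drift.

True isotope effects are independent of the label, so pool only if the plots are flat. Otherwise, refit at several common values of k and report surviving trends as model uncertainty. Favour unlabelled estimates for natural samples, although they too may be biased.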